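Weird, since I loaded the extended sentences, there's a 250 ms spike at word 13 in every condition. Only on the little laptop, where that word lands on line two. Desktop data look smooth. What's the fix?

Keep the sentence on one line. The spike is almost certainly the cost of moving the eyes back to the start of line two. Use the desktop for the remaining sessions, or reduce the laptop's font size and margins until your longest sentence fits. If it won't fit legibly, put a fixed break at the same point in every condition on both machines, at least three words before the critical region or after the spillover.

For the laptop data you already have, regions before the break are fine. If word 13 or the next two words are critical or spillover positions, include machine in the model and confirm the effect in the desktop data alone. Check too that longer conditions don't wrap a word earlier in some items.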